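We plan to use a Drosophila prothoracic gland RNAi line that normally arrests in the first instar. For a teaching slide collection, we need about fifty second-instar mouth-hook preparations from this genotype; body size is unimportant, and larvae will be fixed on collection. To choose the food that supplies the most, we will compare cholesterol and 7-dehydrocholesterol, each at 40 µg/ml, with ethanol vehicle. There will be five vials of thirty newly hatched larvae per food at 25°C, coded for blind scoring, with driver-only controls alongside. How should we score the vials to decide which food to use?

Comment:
We could score this like an ordinary rescue, by counting how many animals reach the third instar or pupate, but our slides need larvae caught in the second instar. Which sterol works depends on where the knockdown interrupts ecdysone production. A block in converting cholesterol would favour 7-dehydrocholesterol, a supply defect might respond to both, and a later block might respond to neither. We therefore cannot choose from the pathway alone.

Timing is what could really mislead us. At 25°C the second instar normally lasts about a day. A food that rescues well could carry larvae straight through it, while a partial rescue could leave them stalled there for days. A single late count would then favour the weaker food, an early count could miss delayed moults, and pupal counts would ignore perfectly usable stalled animals. Since we fix on collection, what a larva would have done afterwards is irrelevant. We need the total we can harvest over time.

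Size would be a poor guide, because arrested first instars can keep feeding and grow unusually large. That does no harm to the collection, but we should identify the stage by mouth-hook teeth and anterior spiracles, with the driver-only larvae as our reference. Those controls will also reveal whether a food is harmful, and the vehicle vials will show how many larvae escape arrest unaided. As for numbers, 150 larvae per food would meet our target if a third gave good preparations, and five coded vials should reveal any difference large enough to matter.

We will inspect the vials twice daily from about 24 hours after hatching, removing and fixing every second instar and continuing until the remaining larvae have died or clearly stopped moulting. Each vial's score will be its cumulative number of usable second-instar preparations out of thirty, and the food with the highest average wins. We are confident this measures the supply we need, and the trial itself may fill the slide box.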